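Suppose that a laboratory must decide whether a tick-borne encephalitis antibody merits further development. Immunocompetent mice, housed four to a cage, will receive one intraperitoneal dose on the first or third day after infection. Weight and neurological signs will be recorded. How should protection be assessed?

The treatment dwindles, while its target can multiply. Under those conditions, suppression and lasting control look alike at first, because surviving infection needs time to recover.

Any encephalitis virus left as the antibody declines could therefore cause disease in mice already counted as saved, making the candidate look too good. With lyssaviruses, a single dose can merely postpone illness despite normal immunity and clear early brain scans. Virus can resurge two to three weeks after dosing, and deaths can fall beyond two months. Findings vary among laboratories, and for tick-borne encephalitis this is a suspicion to test.

The laboratory should therefore require more than outliving controls. It should observe survivors for several months, measure the antibody's half-life, and examine apparently cured brains by quantitative RT-PCR. Earlier dosing usually works better against this virus, but thin lyssavirus evidence allows for exceptions, so each dosing day needs its own full survival curve.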